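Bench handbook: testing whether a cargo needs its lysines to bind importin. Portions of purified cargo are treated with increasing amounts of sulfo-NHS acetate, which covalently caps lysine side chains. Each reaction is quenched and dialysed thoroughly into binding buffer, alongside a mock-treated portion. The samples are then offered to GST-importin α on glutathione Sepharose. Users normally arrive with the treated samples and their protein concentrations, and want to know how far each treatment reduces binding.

1. Use the standard pull-down. Lysine blockers cause trouble when they reach the resin and adsorb, as photoswitch-linked tweezer dimers can, and those are better compared by anisotropy in solution. Here the caps are covalent and the spent reagent has been dialysed away, so no free blocker meets the beads.
2. Spin the samples and match their soluble protein concentrations, because precipitated cargo would distort the comparison.
3. Incubate each sample with an equal amount of bait-loaded beads for an hour at 4 °C. Run GST-only beads in parallel to measure background.
4. Wash every tube for the same time, since bound cargo is gradually lost during washing.
5. Elute and run the samples beside their inputs. Express recovery as background-corrected bound cargo divided by input, because capping can alter staining or antibody recognition.
6. Divide each recovery by that of the mock sample, and repeat independently. A decline with increasing treatment supports a role for lysines, although it does not identify which ones or exclude a change in folding.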